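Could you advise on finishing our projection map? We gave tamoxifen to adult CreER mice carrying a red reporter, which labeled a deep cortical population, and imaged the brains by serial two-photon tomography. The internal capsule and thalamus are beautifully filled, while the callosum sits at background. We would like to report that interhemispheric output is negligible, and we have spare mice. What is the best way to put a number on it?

The standard move is to divide callosal signal by thalamic signal, but that assumes both pathways are equally detectable. Modest labeling can reveal packed axons and lose dispersed ones entirely, and more brains would repeat the error. Use your spare mice this way.

1. Deliver a strong Cre-dependent green tracer unilaterally, for example 200 nL of AAV2-CAG-Flex-ArchT-GFP. Give tamoxifen after the injection so that CreER can recombine the vector, then allow three to four weeks.
2. Sample motor and sensory areas, include large injections, and read each outcome against injection size.
3. Verify that green cell bodies are also red and lie only in the intended layer and hemisphere.
4. Inspect the mirror-image cortex as carefully as the callosum. With only one side supplying green axons, arriving branches become recognizable even without a visible crossing.

Support for this concern is limited to one Cre line, so your negative may hold. If it does, report the sites and volumes, and seek confirmation by single-axon reconstruction after biotinylated dextran amine labeling. Meanwhile, replace "negligible" with "not detected by the reporter, which cannot rule out a projection."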